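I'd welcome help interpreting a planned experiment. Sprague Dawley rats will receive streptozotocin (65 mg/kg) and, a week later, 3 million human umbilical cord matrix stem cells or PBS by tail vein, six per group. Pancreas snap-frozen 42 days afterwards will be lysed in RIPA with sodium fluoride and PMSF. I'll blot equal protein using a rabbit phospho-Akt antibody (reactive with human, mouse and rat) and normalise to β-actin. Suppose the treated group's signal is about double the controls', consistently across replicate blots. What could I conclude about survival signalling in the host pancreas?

A blot of whole-tissue lysate pools phospho-Akt from every cell, so each population contributes according to its share of the protein and its level of phosphorylation. Your antibody will detect human and rat Akt alike, which raises the question of whether the graft could supply the extra signal.

The numbers rule that out for practical purposes. Cells given by tail vein lodge mainly in the lungs, and few human cells are likely to survive six weeks in an immunocompetent rat. A rat pancreas weighs roughly a gram and contains hundreds of millions of cells. Even if a generous 1% of the dose settled and persisted there, those 30,000 cells would make up roughly 0.01% of the total. To double the band, each would need around ten thousand times the phospho-Akt of a host cell. Even the entire dose would amount to only about 1% of the organ's cells.

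You could therefore conclude that treatment roughly doubles phospho-Akt in the rat's own pancreatic tissue at day 42, provided the difference holds with the six animals per group as your replicates. That is consistent with increased Akt-mediated survival signalling in the host. Because you normalise to β-actin, describe it as greater phospho-Akt abundance; reprobing for total Akt would tell you whether the phosphorylated fraction rose. The result applies to the pancreas as a whole, which is mostly acinar tissue, and assigning it to β cells would take co-staining of sections.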